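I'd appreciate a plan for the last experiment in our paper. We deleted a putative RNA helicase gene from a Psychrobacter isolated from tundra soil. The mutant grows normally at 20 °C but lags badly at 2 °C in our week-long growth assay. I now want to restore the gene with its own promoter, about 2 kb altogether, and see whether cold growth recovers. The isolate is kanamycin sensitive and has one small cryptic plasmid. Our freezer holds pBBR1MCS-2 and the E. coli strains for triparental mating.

Start with a shuttle vector that has a native Psychrobacter replicon, and test it empty in your mutant before you clone the helicase gene. Your pBBR1MCS-2 may enter the cells and never replicate, in which case weeks spent adjusting donor ratios would be wasted. That warning rests on only a few strains, and other groups' experience is mixed. The plain vector has served for complementation in at least one strain, so it deserves a place in your test.

First, request a shuttle such as pPS-BR, which suits triparental mating. Whichever you receive, confirm that it has an E. coli origin, a transfer origin and a marker you can select.

Second, if you cannot get one, build it. Amplify a Psychrobacter plasmid's replication gene, including the promoter and origin, and place it in pBBR1MCS-2 so that replication, mobilization, resistance and cloning remain functional. Don't use your cryptic plasmid or a close relative as the source, because the two could be incompatible. A replicon from a large plasmid might help with a long insert, but your 2 kb gives no reason to seek one.

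Third, set up parallel matings of the mutant with the empty shuttle and with plain pBBR1MCS-2. Divide transconjugant counts by recipient counts. If only the shuttle yields colonies, replication is the probable barrier. If both plates are bare, mate the same donors with a known permissive host. Once transfer is confirmed, look at your selection, restriction barriers and alternative replicons.

Fourth, restreak several transconjugants and recover the intact vector, distinguishing it from the cryptic plasmid by digestion. Grow them for a week without antibiotic under your assay conditions, plate without selection, and patch onto selective agar. The fraction that grows is your retention.

Last, clone the gene into a backbone that passed, which can be plain pBBR1MCS-2 if it did well. Compare the complemented mutant at 2 °C with the mutant and wild type carrying the empty vector.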